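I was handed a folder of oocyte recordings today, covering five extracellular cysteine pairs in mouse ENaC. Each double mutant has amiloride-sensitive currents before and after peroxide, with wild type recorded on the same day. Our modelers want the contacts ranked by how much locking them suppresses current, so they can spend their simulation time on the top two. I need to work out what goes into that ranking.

A quick ranking against wild type could promote a pair merely because peroxide irreversibly inhibits through one of its cysteines. I need both single mutants for every pair. I'll give all constructs 1 µM copper sulfate for about 40 seconds, which can link without that damage, then check that the change survives washing and reverses after one minute of 10 mM DTT. That recipe comes from one site, so I must confirm that my controls tolerate it. Using the cleaner reagent's remaining current fractions, R, I'll rank by 1 − R_double × R_wildtype / (R_single1 × R_single2).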